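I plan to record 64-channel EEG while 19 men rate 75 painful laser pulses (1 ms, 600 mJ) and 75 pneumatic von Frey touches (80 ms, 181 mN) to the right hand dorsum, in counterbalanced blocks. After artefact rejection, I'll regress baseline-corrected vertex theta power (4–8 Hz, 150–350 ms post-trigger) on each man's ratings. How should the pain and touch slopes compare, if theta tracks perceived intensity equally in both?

Follow each stimulus from the skin inward. The laser heats the superficial nociceptors within milliseconds to tens of milliseconds, and their Aδ volley travels up the arm at roughly 10–15 m/s. The vertex responds with a negativity near 200 ms and a positivity near 300–350 ms. The slower C-fibre volley arrives well after your window closes. A touch receptor first waits for the air to move the filament, probably some tens of milliseconds, then signals at roughly 50 m/s, producing vertex deflections about 120 and 230 ms after contact.

Could your window therefore catch the cortex at its peak for pain but already recovering from touch? The pneumatic delay works against the faster conduction, so I would expect the theta bursts to be centred within roughly 50–100 ms of each other. A theta cycle lasts 125–250 ms, and the power estimate spreads each burst over a few hundred milliseconds. Both should overlap 150–350 ms substantially. Losing most of one response would take a displacement of roughly 150–200 ms, which is unlikely with an ordinary stimulator. The offset might trim a slope, but should not remove or reverse it.

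Between trials, a repeatedly heated nociceptor can fatigue or sensitise, while the cortex habituates to both stimuli. With the usual shifting of the laser spot and several seconds between pulses, the afferents should remain responsive. Gradual habituation tends to lower ratings and theta together, and counterbalancing keeps block order from favouring either modality.

If theta tracks intensity equally, expect positive slopes of broadly similar size for pain and touch, provided the rating scales and power units are comparable. Your window is reasonable for both. Estimate the within-man slope difference with its interval, and use the two average time courses to confirm coverage before interpreting a small difference as specific to pain.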